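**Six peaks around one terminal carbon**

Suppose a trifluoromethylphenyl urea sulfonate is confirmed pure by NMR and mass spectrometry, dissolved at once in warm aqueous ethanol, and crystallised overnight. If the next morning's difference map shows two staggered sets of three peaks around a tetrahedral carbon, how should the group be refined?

Treat this as rotational disorder. Replacement of aryl CF₃ by COOH occurs in a related carboxylate salt over weeks in aqueous ethanol, so aged samples, especially those with flat density, need a mass check. Your verified sulfonate spends only hours dissolved, and each set of peaks has CF₃ geometry, whereas carboxyl would give two peaks around a planar carbon. Place three fluorines in each orientation, with occupancies summing to one. Restrain C–F distances near 1.33 Å, keep F···F distances similar, and restrain the displacement parameters. Refine and report the two-orientation CF₃ model.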